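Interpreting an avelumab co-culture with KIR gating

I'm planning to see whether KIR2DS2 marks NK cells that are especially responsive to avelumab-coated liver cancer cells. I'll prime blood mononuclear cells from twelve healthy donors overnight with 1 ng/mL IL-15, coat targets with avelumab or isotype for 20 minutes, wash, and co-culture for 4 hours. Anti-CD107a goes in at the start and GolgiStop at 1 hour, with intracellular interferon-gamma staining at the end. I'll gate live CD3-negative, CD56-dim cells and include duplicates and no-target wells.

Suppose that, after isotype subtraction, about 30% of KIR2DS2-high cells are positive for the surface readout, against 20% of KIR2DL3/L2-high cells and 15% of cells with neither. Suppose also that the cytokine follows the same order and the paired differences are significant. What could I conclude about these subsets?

I'll follow one NK cell through the experiment. Overnight it sees a low dose of IL-15, which primes it without exhausting it or giving it time to expand. Its KIR pattern stays put. CD56 may brighten a little, so could it slip out of the dim gate? To create this ranking, that loss would have to be large and selective for responders in particular subsets, which seems unlikely at this dose.

Next it meets a washed, coated target. With little free avelumab around, the antibody it encounters is mostly on the tumour cell. CD16 engages within minutes, granules fuse, and exposed CD107a picks up the label already in the well. From the first hour, monensin protects internalised label from acidification and traps the interferon-gamma now accumulating. The cell sheds much of its CD16, but the gate doesn't use CD16, so at four hours it is still counted and still carries a record of its response.

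I also wonder what it brought to that encounter. A KIR2DS2-high cell may be more mature, or better educated by self HLA, than a cell with neither marker, and the target's HLA-C may restrain a KIR2DL3/L2-high cell. Isotype subtraction doesn't remove these influences on the antibody response. They could plausibly explain a ten-point gap, but they would be reasons why the marker works, and the question is only whether it marks responsive cells.

So I would conclude that, among IL-15-primed CD56-dim cells from healthy donors, KIR2DS2-high cells are the most responsive of the three subsets to these avelumab-coated targets. Their antibody-dependent degranulation is about 1.5 times as frequent as in KIR2DL3/L2-high cells and twice as frequent as in cells with neither, and interferon-gamma supports the same ranking. That supports KIR2DS2 as a marker, without showing that its signalling causes the advantage or directly measuring killing.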